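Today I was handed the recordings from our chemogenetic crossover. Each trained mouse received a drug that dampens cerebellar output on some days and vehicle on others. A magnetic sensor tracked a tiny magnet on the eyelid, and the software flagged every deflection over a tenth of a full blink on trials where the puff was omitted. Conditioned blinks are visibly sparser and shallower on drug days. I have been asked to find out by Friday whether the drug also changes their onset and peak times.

I should put each blink's amplitude into the primary timing model, and look at amplitude against latency before believing any drug effect.

My first impulse was a paired test on mean latencies, since every mouse is its own control. But the sensor also registers little twitches unrelated to the cue. When the drug thins out the conditioned blinks, those twitches make up more of what gets flagged, dragging onset and peak toward mid-window and widening their spread. Pairing cannot cancel something that changes with treatment. A finer onset algorithm would only time the twitches more precisely.

First I will drop unstable baselines and extract onset, peak time and height from the flagged trials. My window must extend past the usual puff time, though every extension lets in more twitches. Running the same detector between trials will tell me how often it fires by chance.

Next come the plots, one per treatment. I will look for tall blinks peaking near the expected puff and low ones strewn everywhere, with the first training day showing me what untimed movement looks like.

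Then I will fit onset and peak in turn:

`latency ~ treatment + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

Amplitude stays on its raw scale, because centering it within treatment would erase the size difference I need to account for. If the plots bend, I will use a spline.

I want two further fits, one without amplitude and one with a threshold that clears the twitches, picked with treatment labels hidden. I also need each mouse's coefficient of variation under each treatment at both thresholds, because the covariate does not remove excess spread.

If a shift holds among big blinks of comparable height, I can argue for a timing effect. If it disappears, weaker responding may explain it, although the drug could really alter size and timing together. If heights barely overlap, I must say that the adjustment is unreliable. Friday's summary will list frequency, size, and both adjusted and unadjusted timing, each with confidence intervals.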